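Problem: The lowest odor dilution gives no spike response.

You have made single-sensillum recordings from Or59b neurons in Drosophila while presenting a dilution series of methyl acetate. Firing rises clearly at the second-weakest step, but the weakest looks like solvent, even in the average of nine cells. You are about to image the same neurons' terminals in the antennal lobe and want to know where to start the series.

Keep the weakest dilution and add one below it. An extra spike per neuron disappears in spontaneous firing, but imaging sums that increment over dozens of axons on every trial. Across several flies, you sample hundreds of neurons, which can outweigh optical noise.

Treat the electrode result as an upper bound. Choose a plausible rate increase, Δr, from its confidence interval and the dose-response curve. Calculate d′ = Δr√N/σ, where N counts labeled axons and σ is the trial-to-trial standard deviation of firing rate. Correlated firing and imaging noise lower this ceiling.

Measure ΔF/F with one region covering the glomerulus, and average repeats within each fly. Accept a signal that exceeds solvent and grows with concentration, ideally with postsynaptic confirmation. If none appears, check labeling and optics, then move up the series. Evidence for the advantage is narrow, so bracket the threshold yourself.

If you later compare treatments, collect spike dose-response curves too. Terminal calcium can change independently of firing and cannot alone establish altered receptor sensitivity.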